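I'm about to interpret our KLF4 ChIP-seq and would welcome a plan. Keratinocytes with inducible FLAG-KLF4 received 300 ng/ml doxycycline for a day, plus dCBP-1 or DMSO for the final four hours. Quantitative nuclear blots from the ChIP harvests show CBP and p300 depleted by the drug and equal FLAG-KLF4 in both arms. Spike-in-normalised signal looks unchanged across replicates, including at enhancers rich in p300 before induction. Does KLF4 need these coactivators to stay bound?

The standard approach compares ChIP signal at one doxycycline dose, which can mislead when the degrader raises transgene expression and extra protein covers for weaker binding. Your nuclear blots show equal FLAG-KLF4 in the very harvests used for ChIP, so that problem is absent and no dose adjustment is needed.

Go ahead with your normal differential binding analysis, reporting p300-rich and p300-poor sites separately. If it confirms stable signal, conclude that CBP/p300 is largely dispensable for maintaining KLF4 occupancy over those four hours, and show the blots beside the tracks.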